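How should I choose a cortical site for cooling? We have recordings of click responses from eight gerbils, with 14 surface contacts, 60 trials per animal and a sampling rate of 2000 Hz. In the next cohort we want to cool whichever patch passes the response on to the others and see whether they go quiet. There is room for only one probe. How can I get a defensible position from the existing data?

Your probe belongs over the driver, so everything depends on estimating direction correctly. Run a General Linear Kalman Filter through every trial individually, and average the connectivity afterward.

It is tempting to give all 60 trials to one filter. At your sampling rate, with adaptation constants near 0.02, that can produce enough spurious connections to put the wrong contact on top. The model may still fit superbly, and you could spend a cohort cooling a follower.

Multiply your longest plausible delay by the sampling rate to get the order, so 5 ms means ten lags. Start both constants between 0.02 and 0.05. Calculate squared partial directed coherence per trial, normalized by each receiver's total inflow, then average over trials and your band. Add up each contact's outgoing values and pick the strongest early sender. Its peak will be somewhat delayed, which matters little for placement.

These settings have not been widely tested. Before surgery, confirm that the same location wins across animals and with neighboring orders and constants.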